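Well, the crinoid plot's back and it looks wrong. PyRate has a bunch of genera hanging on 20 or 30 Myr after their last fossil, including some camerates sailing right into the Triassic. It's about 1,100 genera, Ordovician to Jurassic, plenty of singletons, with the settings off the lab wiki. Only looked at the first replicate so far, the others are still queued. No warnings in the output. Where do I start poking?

My best bet is that the preservation model is stretching the ranges. When estimated preservation is low, PyRate allows long unobserved survival, and it doesn't know that camerates ended in the Permian. Poor Early Triassic sampling makes that boundary especially easy to cross, and gamma heterogeneity (-mG) can give singletons very low rates and long tails.

First, though, spend ten minutes on the input. For the ten worst genera, compare the youngest occurrence's original age bounds, its randomized age in this replicate, and the estimated extinction time with its credible interval. If the input age is already too young, look for coarsely dated records, misidentifications or homonyms. Also check that none is marked extant.

If the ages are fine, open the log in Tracer. With 1,100 genera, the wiki's chain length may be too short, and you wouldn't get a warning. Drifting extinction times or effective sample sizes below about 200 call for a longer run, perhaps 50 to 100 million iterations. If the wiki pairs the Gibbs sampler with -mG, even a flat trace can be a stuck chain. In that case, run a second chain on the same ages, and drop -mG if their preservation rates disagree.

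If the chain has converged, look at the preservation rates. The expected tail is roughly 1/(q + mu), where q is that genus's preservation rate and mu is the extinction rate, so 20 Myr means the two sum to only about 0.05. Try -qShift with stage or epoch boundaries, including 251.9 Ma, and run it with and without -mG. Use -A 4 so extinction can shift, and check that an end-Permian spike appears. A run without singletons will show how much they contribute, but treat it as a diagnostic, since dropping them biases turnover.

If camerates still cross, analyze the Paleozoic clades separately and compare against ranges truncated at the boundary, reporting that as an imposed constraint. I'd hold the queued jobs until one replicate looks sensible, because they'll probably inherit the same problem.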